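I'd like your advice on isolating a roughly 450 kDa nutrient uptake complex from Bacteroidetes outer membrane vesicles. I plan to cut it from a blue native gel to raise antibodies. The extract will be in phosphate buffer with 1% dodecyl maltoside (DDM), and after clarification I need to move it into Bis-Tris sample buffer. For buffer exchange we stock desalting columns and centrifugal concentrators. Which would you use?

Either changes the buffer, but your extract also holds the dissolved remains of the structure that housed the complex. Unwanted molecules that travel in large aggregates follow proteins through methods designed to remove small solutes, and can then upset the next separation.

In this case, membrane lipid sits in detergent micelles, which a desalting column will largely deliver with your protein. Clarified vesicle extracts can smear on native gels, possibly because of that lipid. You could find no band to cut, or excise a mixture and raise antibodies against the wrong proteins.

Use the concentrator, and treat the exchange as a wash, which can considerably improve resolution. Choose regenerated cellulose with a 100 kDa cutoff. It will hold your complex, while a tighter membrane would also accumulate DDM micelles of about 70 kDa. Add nine volumes of cold sample buffer containing 0.5% DDM, and spin back to the starting volume at about 3,000 × g, pausing to mix gently. Add dye only afterwards, and confirm on a small gel that the band is compact before committing the whole batch.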